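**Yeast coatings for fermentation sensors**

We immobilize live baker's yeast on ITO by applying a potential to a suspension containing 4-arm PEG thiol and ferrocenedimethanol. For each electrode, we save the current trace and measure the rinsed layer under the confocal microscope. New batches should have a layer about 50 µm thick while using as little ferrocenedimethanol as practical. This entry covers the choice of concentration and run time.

Do not assume that a longer run to the same charge will compensate for less mediator. Live cells probably consume its oxidized form, so a slow supply can sustain current while making almost no gel.

1. Begin at 5 mM and +0.8 V with yeast present, because a cell-free trial would miss the competition.
2. Standardize the delay after loading, since yeast settle quickly and change the trapped count.
3. Try 0.5–5 mM for 10–120 s. The threshold near 2 mM is known only for one E. coli formulation, and yeast may differ.
4. Image rinsed layers containing about 0.1% fluorescent PEG, because cells do not mark the gel's edge.
5. Plot thickness and cell count against Q = ∫I dt by concentration, noting Q/(area × time) as a guide to supply rate. If only charge increases, add mediator, since more voltage is unlikely to help.
6. Repeat a failing condition with yeast-sized inert beads. Gelation then points to interference by the yeast.
7. Work safely above your minimum and adjust time to reach 50 µm, because time helps only when supply outpaces consumption.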